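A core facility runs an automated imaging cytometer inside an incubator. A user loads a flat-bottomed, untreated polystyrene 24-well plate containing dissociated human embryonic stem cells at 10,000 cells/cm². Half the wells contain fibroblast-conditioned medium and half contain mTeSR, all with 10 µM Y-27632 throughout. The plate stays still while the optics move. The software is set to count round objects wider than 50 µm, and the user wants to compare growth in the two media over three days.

Set the instrument to count individual cells on the well floor, and count unattached cells separately.

**Question 1. Why would the original settings mislead?**

They would exclude most cells in conditioned medium. Continuous ROCK inhibition weakens the myosin II activity that holds junctions together, and in this medium sparse cells attach to untreated polystyrene and self-renew mostly apart. A thriving well could register as nearly empty.

**Question 2. Should the same dose give the same pattern in every well?**

No, because medium and surface act together. Cells in mTeSR should fail to attach, probably for lack of attachment factors. A poly-D-lysine coating would let them attach separately, though they cluster more readily. On Matrigel with conditioned medium, colonies would persist.

**Question 3. How should the user validate the counts?**

On days 2–3, image spare wells before and after a gentle rinse, count viable cells in the removed liquid, and check the software's outlines by eye. Stain the attached cells for Oct3/4 and Nanog. These checks matter because attachment has been described only qualitatively, by one laboratory.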